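A brain imager would naturally assume that, once spoiled frames are deleted and results no longer track average head motion, the data are clean. But that average covers only the frames kept, and results can still depend on how many each person lost. You cannot certify a selection just by inspecting what it retained. Let's take that to the bench.

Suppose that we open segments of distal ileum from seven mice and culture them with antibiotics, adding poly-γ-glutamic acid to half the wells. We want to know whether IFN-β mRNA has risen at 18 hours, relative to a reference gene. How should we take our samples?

Think of the segment as the retained frames, and its RNA yield as the comforting average. What has dropped out? Villi have, by falling into the medium overnight. Take only the segment, and you may report that nothing happened.

Here the comparison ends, because spoiled frames deserve deleting, whereas shed villi can carry our entire detectable response. We want them back. Put the plate on ice, rinse the segment and well with cold PBS, and add the rinses to the medium. Spin, say at 500 × g for five minutes at 4 °C, and lyse pellet and segment separately. And because villi from segments with Peyer's patches can respond more strongly, give every treated segment a control of the same type from the same mouse.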